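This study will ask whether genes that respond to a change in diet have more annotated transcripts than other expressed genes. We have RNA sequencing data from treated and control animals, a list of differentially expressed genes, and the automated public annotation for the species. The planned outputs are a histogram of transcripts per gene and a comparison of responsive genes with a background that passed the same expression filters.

We will first tabulate distinct transcripts per gene in the unfiltered annotation, because automated pipelines may limit how many they retain. An abrupt end, especially with a pile-up, will be treated as a suspected ceiling meaning "this many or more". Taking such counts literally would usually shrink group differences.

If a ceiling appears, we will label the final bin accordingly, report each group's fraction there, and exclude those genes from all means, background included. These means will describe only genes below the ceiling. Expression analyses will retain the excluded genes. A smoothly thinning tail will require no exclusion.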